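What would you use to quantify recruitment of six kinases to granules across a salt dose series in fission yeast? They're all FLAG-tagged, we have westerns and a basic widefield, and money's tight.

I'd use pellet and supernatant westerns, since one FLAG antibody covers all six.

1. Try 0, 0.3, 0.6 and 1 M KCl for 15 minutes, then filter and freeze the cells without a salt-free wash.
2. Lyse cold, clear gently, and spin at 18,000 × g for 15 minutes.
3. Load equal cell equivalents and calculate the fraction pelleted from unsaturated blots, with three replicates and a granule marker such as Pabp.

Pilot one kinase first, because low-dose granules may lose kinases on lysis even while Pabp pellets. Fixing cells first (1% formaldehyde, one hour on ice, then 0.1 M glycine) may retain them, so compare both ways, including unstressed controls. Pelleting doesn't prove recruitment, so confirm hits and negatives by anti-FLAG immunofluorescence against tagged Pabp, with a no-FLAG control. If the marker won't pellet, use widefield imaging throughout and measure granule-to-cytoplasm intensity in Fiji.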